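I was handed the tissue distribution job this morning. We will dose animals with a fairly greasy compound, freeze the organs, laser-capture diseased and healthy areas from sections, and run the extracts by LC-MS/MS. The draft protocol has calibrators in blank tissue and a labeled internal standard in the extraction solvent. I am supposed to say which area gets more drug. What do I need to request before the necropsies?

I need hand-dissected pieces of both tissues, from the same animals and times, for ordinary homogenates. Microdissection might miss more drug in one tissue than the other, even enough to flip my answer. My standards arrive too late to register earlier losses or drug that stays bound. For each tissue, I'll take the geometric mean of the per-animal microdissected-to-homogenate ratios and divide the microdissected values by it, keeping its uncertainty. I can't guess these factors from another compound. Until I have them, I'll leave the areas unranked.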